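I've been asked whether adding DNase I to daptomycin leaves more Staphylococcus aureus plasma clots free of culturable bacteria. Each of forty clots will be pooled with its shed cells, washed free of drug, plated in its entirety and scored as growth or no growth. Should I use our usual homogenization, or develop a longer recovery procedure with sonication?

I'm using a readout that can't tell one individual from several travelling together, and such readouts undercount. Cell sorters probably make that mistake when a red blood cell slips into a well beside a white one.

Here DNase probably breaks up clumps that homogenization leaves, increasing colonies per survivor. If I were comparing colony numbers, that could hide killing, and I'd need an enzyme-only arm and microscopy.

But I'm scoring whether anything grows. Ten survivors might give one colony or ten, and the clot is positive either way. With no survivors, no amount of splitting produces a colony. I'll keep the usual homogenization, plate everything, and compare the proportions of culture-negative clots.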